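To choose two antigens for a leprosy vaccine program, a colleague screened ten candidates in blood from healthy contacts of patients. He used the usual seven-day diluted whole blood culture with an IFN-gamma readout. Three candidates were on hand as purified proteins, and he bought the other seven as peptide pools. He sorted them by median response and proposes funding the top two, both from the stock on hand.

Hold the funding decision, because this ranking may reflect antigen format. Peptides can give little IFN-gamma over a week in whole blood, probably because proteases destroy them, so seven candidates may have been handicapped. Retest all ten as low-endotoxin recombinant proteins at 5 µg/mL, or compare all ten as peptides in overnight ELISpot. The evidence is limited and varies among labs, so first run a known antigen in both formats, overnight and for seven days, in sensitized and unexposed donors. Peptides responding only overnight would support the concern.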